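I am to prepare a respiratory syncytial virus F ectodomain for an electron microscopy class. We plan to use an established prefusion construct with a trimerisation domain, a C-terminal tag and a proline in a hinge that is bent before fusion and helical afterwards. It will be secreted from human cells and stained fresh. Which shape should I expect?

A mutation that forbids one shape makes me ask what else it forbids, since properties resting on the same structure tend to vanish together. On HIV's envelope protein, a mutation that adds a sugar to exclude one antibody group excludes its neighbours too.

For that to trouble me, the shape I want would also have to need a helix at the proline. In HSV-1 glycoprotein B it does, which is probably why H516P gives an open intermediate while gently extracted full-length wild type stays mostly closed.

My hinge, though, is already bent before fusion. The proline suits that bend and hinders the later straightening. I expect mostly compact prefusion trimers, and will make the construct as planned.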